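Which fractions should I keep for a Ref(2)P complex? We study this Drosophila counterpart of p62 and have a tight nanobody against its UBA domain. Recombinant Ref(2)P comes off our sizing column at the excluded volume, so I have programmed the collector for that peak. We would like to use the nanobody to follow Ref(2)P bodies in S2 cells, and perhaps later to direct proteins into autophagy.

Reprogram the collector to keep everything through the free-nanobody peak. Your plan assumes that binding only adds mass. With p62, a UBA nanobody can disrupt oligomers even though the PB1 domain is intact, so the complex elutes much later, near a PB1 mutant. The evidence is limited to one nanobody and its mechanism is unknown, so treat this as something to test in the fly protein.

1. Make a PB1 interface mutant analogous to p62 K7A/D69A and verify that it assembles poorly. Run it and wild type separately. These are better landmarks than globular standards for a partly disordered protein.
2. Run nanobody alone, then titrate it into fixed Ref(2)P. Finish in excess over subunits, with free nanobody well above the dissociation constant.
3. Examine fractions at and slightly before the mutant's position most closely, allowing for the bound nanobody.
4. Use gels to see whether protein missing from the void turns up later at full length. That separates disassembly from precipitation or cleavage, but does not establish that it is monomeric.
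5. Count large particles with and without nanobody by negative-stain electron microscopy.
6. Count Ref(2)P puncta in expressing and control cells, with and without bafilomycin A1. If puncta remain scarce under blockade, faster turnover is unlikely, though competition with ubiquitin remains possible.

A disruptive nanobody would be a poor imaging probe, since it could dissolve the bodies you want to follow. As a degrader, it might work only on densely assembled cargo, which can concentrate the receptor's Atg8-binding motifs without receptor oligomers.

To find out, compare soluble, oligomeric and organelle-bound mCherry-GFP reporters for red-only puncta and protein loss. Include Ref(2)P fused directly to your targeting module as a positive control, and confirm that clearance requires Ref(2)P and Atg5. For imaging or soluble cargo, choose a binder that leaves assembly intact.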